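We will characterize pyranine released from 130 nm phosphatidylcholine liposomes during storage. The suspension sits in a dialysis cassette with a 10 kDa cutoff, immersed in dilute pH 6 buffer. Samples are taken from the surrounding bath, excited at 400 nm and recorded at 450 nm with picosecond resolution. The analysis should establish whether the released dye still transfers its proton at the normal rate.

The reference will be the usual aqueous rate, about 9 ns⁻¹. A lower baseline, tentatively about half that, applies when the measured dye is enclosed in phosphatidylcholine vesicles and can interact with their membranes. Our cassette retains the liposomes, so bath samples contain free dye and need neither gel filtration nor a vesicle baseline. We will fit each initial decay with the instrument response, allowing the rate to vary from 9 ns⁻¹, and compare it with fresh pyranine in bath buffer. Agreement will be read as normal proton transfer.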